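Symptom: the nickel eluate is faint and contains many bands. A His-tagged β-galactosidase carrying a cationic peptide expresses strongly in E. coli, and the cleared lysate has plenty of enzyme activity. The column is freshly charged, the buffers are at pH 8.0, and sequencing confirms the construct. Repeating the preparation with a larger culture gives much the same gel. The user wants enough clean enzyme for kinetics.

**Likely cause:** The fusion is escaping capture. Tag masking, soluble aggregates and association with host proteins are possible, though none is proven. Adding nuclease or hurrying to the column may overlook this loss.

**Confirm:** Probe the flow-through and wash for target by Western blot.

**Remedy:** Make new lysate in 40 mM Tris pH 8.0, 500 mM NaCl and EDTA-free inhibitors. Ahead of centrifugation, supplement it with N-lauroylsarcosine (sarkosyl) to 0.2%, and agitate gently at room temperature for 15–18 hours. Spin, filter, load and wash. Use a gradient to 500 mM imidazole, with 0.2% sarkosyl in the elution buffer, then dialyze into buffer without detergent. Expect a cleaner, larger recovery of folded enzyme. Do not casually substitute polysorbate 80, which can leave impure, aggregated protein.

**Verify:** This remedy has been tried on few proteins and has not been compared directly with nuclease or higher salt. Purify treated and untreated halves, comparing target yield and activity per mole. If clipped products appear, try a shorter or colder incubation and recheck capture.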